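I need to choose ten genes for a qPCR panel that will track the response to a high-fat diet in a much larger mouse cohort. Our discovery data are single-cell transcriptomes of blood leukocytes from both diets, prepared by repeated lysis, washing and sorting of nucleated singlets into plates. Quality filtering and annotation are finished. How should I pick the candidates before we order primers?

Normally you would rank genes by diet effect, but that ranking can reward uneven red-cell carryover. Globin from co-sorted cells can appear in roughly 40% of filtered wells, sometimes crowding out other transcripts. This figure is provisional, so tally your own.

Take the per-well average of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Divide it into levels at any histogram minima, and otherwise leave it numerical. Keeping well-covered, identifiable leukocytes, estimate diet effects with this covariate included. Order primers for candidates that also hold up in globin-free wells.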